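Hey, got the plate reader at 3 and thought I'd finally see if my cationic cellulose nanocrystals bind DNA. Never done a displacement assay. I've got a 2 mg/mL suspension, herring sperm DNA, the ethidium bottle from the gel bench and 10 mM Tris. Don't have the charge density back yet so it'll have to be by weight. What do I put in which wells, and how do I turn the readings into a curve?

Titrate nanocrystals against fixed DNA and ethidium in a black plate, in triplicate, diluting everything in Tris.

- Premix 20 µg/mL DNA with 4 µg/mL ethidium (check the bottle's concentration, wear gloves and collect the waste).
- Prepare ten twofold nanocrystal concentrations, starting at 2 mg/mL.
- Combine 100 µL of each with 100 µL premix, giving weight ratios from 100 to about 0.2.
- For free DNA, replace nanocrystals with Tris.
- Repeat everything without DNA, keeping the ethidium, for matched blanks. Nanocrystals scatter light and some cationic materials quench the dye itself, so the background could shift either way with dose.

After 15 minutes, read at about 525 nm excitation and 600 nm emission, setting gain on free DNA.

Plot 100 × (sample minus its blank)/(free DNA minus its blank) against log weight ratio. A fall to a plateau suggests binding, but distrust visibly clumped wells.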